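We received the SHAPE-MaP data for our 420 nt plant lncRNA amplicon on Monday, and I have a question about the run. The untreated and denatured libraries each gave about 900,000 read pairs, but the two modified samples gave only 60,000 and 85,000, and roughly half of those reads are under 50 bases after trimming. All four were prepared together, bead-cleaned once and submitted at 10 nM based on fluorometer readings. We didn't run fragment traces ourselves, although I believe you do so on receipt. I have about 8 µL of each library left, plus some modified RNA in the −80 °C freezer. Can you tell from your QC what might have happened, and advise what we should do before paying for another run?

My best bet is that the modified RNA gave little full-length cDNA, leaving those libraries rich in primer dimers and short products. I don't have your QC traces here, so ask for those and the raw counts per index.

Adducts hinder reverse transcription, especially with heavy modification or suboptimal manganese conditions. RNA degradation or loss during probing is the next suspect. Short fragments normally cluster well, though, so low counts before filtering would also suggest a quantification or pooling problem. A fluorometer measures DNA whether or not it can be sequenced.

I would work in this order:

1. Inspect the existing reads. Adapter or primer sequence indicates dimers, while short target inserts suggest mispriming or, if you fragmented the amplicon, overfragmentation. Check the undetermined reads for index errors too.
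2. Run ShapeMapper anyway. Your remaining 30,000 to 40,000 pairs per sample may suffice if effective depth reaches about 5,000 across the amplicon and mutation rates clearly exceed the untreated control. If the samples are replicates and agree, you can pool them.
3. If you need more depth, use 1 µL of each library for a fragment trace, unless one exists, and 1 µL for library qPCR. A qPCR value far below 10 nM would explain the low counts.
4. If there is a clear peak at the expected size, dilute to 25 µL and repeat the bead cleanup at about 0.7 to 0.8×, keeping the supernatant. Recheck the trace and repool by qPCR, favouring the modified samples.
5. If that peak is missing, check the frozen RNA's integrity and repeat reverse transcription with more input, using SuperScript II and fresh 6 mM manganese for three hours at 42 °C. Process the controls alongside, and gel purify the amplicon. If only the untreated RNA amplifies, probe fresh RNA with less reagent.

A small shared or nano run should be plenty for any resequencing.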